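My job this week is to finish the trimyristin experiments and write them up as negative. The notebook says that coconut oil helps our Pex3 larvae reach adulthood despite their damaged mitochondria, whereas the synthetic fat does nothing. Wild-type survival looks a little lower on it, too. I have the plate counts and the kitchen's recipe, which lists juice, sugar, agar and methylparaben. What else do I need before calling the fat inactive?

That wild-type dip bothers me. Methylparaben is nipagin, which can damage mitochondria, so a slightly harmful fat might add enough stress to hide its own rescue. Coconut oil working on those plates doesn't exclude that.

I need replicate plates with and without nipagin, carrying no supplement, trimyristin or oil, for both genotypes at the existing doses. I'll compare the fat's gain over its unsupplemented control between the two agars. A bigger gain without nipagin supports masking, whereas equal improvement everywhere means simple preservative toxicity. The combined-stress explanation is untested, but the negative write-up must wait.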